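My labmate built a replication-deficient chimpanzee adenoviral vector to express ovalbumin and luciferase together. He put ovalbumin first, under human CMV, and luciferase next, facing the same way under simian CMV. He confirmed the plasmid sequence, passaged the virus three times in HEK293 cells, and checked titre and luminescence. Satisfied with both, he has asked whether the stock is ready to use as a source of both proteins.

It may have almost no ovalbumin gene left. Human and simian CMV can recombine despite only about 61% identity, and genomes lacking the intervening gene can take over within three passages. They still grow and make luciferase, so his checks would miss them. He should pair human CMV with an unrelated promoter such as EF1α, using different polyadenylation signals. Because evidence is limited and losses may vary, he should digest purified viral DNA from both old and rebuilt stocks beside their plasmids, looking for new bands and a weakened ovalbumin fragment.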